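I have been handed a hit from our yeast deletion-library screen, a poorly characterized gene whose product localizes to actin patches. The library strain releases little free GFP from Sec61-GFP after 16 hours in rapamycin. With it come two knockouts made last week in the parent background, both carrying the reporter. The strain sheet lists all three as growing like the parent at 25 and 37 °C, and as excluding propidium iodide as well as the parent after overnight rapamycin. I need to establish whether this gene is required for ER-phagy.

The usual approach is to repeat the overnight assay in a fresh knockout, and its flaw is that it assumes the remake will be as healthy as the library copy. Sick strains can pick up suppressors during passaging, which may restore growth while leaving the screened defect. With a severe actin-patch mutant such as end3Δ, I would expect the remake to die extensively overnight, and I would plan on acute depletion and a three-hour imaging readout.

Does that apply here? The warning would be a library strain that is fitter than the new knockouts. Mine were made last week, match the parent at both temperatures and, most importantly, survive the very treatment I intend to use. There is no sickness for a suppressor to have hidden. A degron would cost me weeks, and early imaging would tell me less than degradation does. I will keep the standard endpoint.

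1. I will grow the parent, both new knockouts and an atg40Δ control to log phase, all carrying Sec61-GFP.

2. I will take an untreated sample, add 200 ng/mL rapamycin or vehicle, and harvest at 16 hours. Staining an aliquot will give me a dead fraction to record beside each lane.

3. I will blot for GFP and calculate free GFP divided by the sum of free and fused GFP. I will normalize this to the treated parent and repeat with independent cultures.

4. I will measure GFP-Atg8 cleavage in matching strains without the ER reporter, since a general autophagy failure would also lower my signal.

If both knockouts cleave less Sec61-GFP while processing GFP-Atg8 normally, I will report a selective defect. If they behave like the parent, I will suspect that something other than this deletion caused the library result.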